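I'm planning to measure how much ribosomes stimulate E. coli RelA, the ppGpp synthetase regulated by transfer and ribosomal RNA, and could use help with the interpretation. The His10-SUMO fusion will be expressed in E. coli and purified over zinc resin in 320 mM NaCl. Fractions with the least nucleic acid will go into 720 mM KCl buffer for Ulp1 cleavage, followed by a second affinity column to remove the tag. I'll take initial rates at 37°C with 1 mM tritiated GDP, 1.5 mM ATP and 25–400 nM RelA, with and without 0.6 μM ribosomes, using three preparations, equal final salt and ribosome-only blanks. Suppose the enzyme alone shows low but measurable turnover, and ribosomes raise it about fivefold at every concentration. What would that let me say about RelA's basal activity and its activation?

Let's follow the enzyme out of the cell. RelA binds RNA, and the cleanest fractions needn't be RNA-free, so could our basal rate already be stimulated? High salt weakens binding, although released RNA can still flow through the second column with cleaved RelA. But strong activation needs ribosomes, ideally with uncharged tRNA, and free RNA is a poor substitute. Even 5% RNA by mass, all as intact ribosomes, is roughly one ribosome per 350 enzymes. At fivefold stimulation that adds about 1%. Fully activated complexes could add more, but are unlikely to survive this purification. We can record A260/A280 for each preparation.

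Now we follow the tritium from GDP into ppGpp. Our blanks cover synthesis by ribosome-associated RelA, and equal salt removes the storage buffer's effect. The product can also rebind and stimulate RelA, which would favour the faster reaction. If that dominated, though, we'd expect curved time courses and a ratio that drifted over our sixteenfold enzyme range.

So we can reasonably say that RelA has low intrinsic activity, which ribosomes stimulate about fivefold under these conditions, with no sign that activation depends on enzyme concentration from 25 to 400 nM. That describes ribosomes alone. Starved complexes with mRNA and uncharged A-site tRNA should activate considerably more.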